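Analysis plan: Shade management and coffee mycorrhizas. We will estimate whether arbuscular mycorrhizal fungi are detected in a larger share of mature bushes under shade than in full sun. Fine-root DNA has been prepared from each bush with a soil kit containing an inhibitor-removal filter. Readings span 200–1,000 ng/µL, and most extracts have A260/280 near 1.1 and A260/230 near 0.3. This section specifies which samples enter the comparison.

Absorbance readings combine DNA with compounds carried over from the roots. These can ruin purity ratios without inhibiting diluted PCR. Excluding samples by ratio would therefore waste usable extracts and could bias the comparison if root chemistry varies with shade.

Every extract will be tested, and amplification will determine eligibility. We will dilute each by its reading divided by 20 and use 2 µL in a 25 µL reaction with AMV4.5NF and AMDGR. Although readings probably overstate DNA, this multicopy target needs little.

A distinct band near 300 bp, with a blank no-template control, will count as detection. Negatives will be repeated with more and less template and, separately, with a spike of amplifiable DNA. Persistent negatives whose spike amplifies will count as not detected. Those that keep suppressing the spike will be unresolved and re-extracted.

We will compare detected ÷ resolved samples between treatments, reporting unresolved counts separately. Evidence for this approach is limited and does not cover weak colonisation, so we will stain a subset of negative roots and sequence representative bands. Band brightness will not be treated as abundance.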